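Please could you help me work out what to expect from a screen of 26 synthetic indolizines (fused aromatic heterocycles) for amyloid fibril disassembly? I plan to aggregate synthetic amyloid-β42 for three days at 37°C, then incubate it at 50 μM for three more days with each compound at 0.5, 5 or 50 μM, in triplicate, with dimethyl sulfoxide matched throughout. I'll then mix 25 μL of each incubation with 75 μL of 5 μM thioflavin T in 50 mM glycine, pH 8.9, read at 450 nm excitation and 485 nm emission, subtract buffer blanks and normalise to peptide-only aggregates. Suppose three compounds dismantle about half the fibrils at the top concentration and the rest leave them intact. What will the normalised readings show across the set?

Let's write down what reaches the well. After fourfold dilution, we have 12.5 μM peptide, up to 12.5 μM compound and 3.75 μM thioflavin T. If fluorescence tracked only fibril mass, three compounds would read about 50% and the other 23 about 100%.

But the compounds are still present, outnumbering the dye about threefold at the top dose. Flat, hydrophobic aromatics are good candidates for the fibril grooves where thioflavin T binds. An affinity of a few micromolar could displace enough dye to halve the signal with every fibril intact, and that is plausible for some of these 26. It would even look dose-dependent.

Then we have the optics. Absorption alone is probably minor: a rough extinction coefficient of 10,000 per molar per centimetre over 0.3 cm gives an absorbance near 0.04. Emission matters more, because indolizines are a well-known fluorescent scaffold, often emitting blue-green. Derivatives excited at 450 nm could rival the dye, and buffer blanks won't subtract that.

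So we should expect a scattered set, especially at 50 μM, with some inactive compounds reading low, fluorescent ones possibly exceeding 100%, and the three real actives not reliably at 50%. Which compounds do what needs testing. We should read each alone and with fibrils but no dye, then add each to fibrils immediately before a thioflavin T reading, where an instant drop indicates interference. We should call disassembly only after a dye-independent check, such as quantifying pelleted and soluble peptide, supported by electron microscopy.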